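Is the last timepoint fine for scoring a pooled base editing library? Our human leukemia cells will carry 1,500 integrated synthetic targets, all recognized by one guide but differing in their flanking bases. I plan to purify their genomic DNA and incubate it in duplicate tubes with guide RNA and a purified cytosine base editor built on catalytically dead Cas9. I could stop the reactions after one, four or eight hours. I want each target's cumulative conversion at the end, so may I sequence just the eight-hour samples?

Yes, use the eight-hour samples.

Late sampling causes trouble in pooled cultures of human leukemia cells that constitutively express a cytosine base editor. There, average editing drops and replicates agree less from about three weeks after library infection, even with coverage maintained. The candidate explanations are toxicity of the editor and unrelated expansion of subclones that express it poorly. Each works by changing which cells make up the population.

Your editing happens in purified DNA. Nothing in the tube divides, dies or silences a transgene, so unedited targets cannot outgrow edited ones. The leukemia cells only supply the substrate, and they are gone before it meets the editor. Conversion accumulates or levels off as the reaction proceeds, which is just what an endpoint assay assumes.

Run it in the standard way:

1. Set up your duplicate reactions with enough DNA to represent the library, alongside the usual control without enzyme.
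2. Incubate for eight hours, stop the reactions, and clean up the DNA.
3. Amplify the targets with a polymerase that reads through uracil, as in any sequencing assay of cytosine deamination. The converted bases will be read as thymine.
4. Sequence the products and assign reads to library members.
5. For each target, divide converted reads by total reads and subtract the control's background. If you amplify both strands, the unedited complementary strand also contributes reads, so complete conversion reads as about 50%.
6. Compare the duplicates as you normally would, and average their values.

Stop both reactions at eight hours and report that endpoint as each target's cumulative conversion.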